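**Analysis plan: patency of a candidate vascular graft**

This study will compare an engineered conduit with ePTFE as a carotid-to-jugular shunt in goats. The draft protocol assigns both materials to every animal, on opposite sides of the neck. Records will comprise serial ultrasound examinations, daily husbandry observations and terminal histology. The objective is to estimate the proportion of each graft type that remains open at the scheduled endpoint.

The draft leaves no jugular ungrafted. Either material can narrow its outflow, and narrowing on both sides can cause brain edema within roughly four weeks. Allocation will therefore change to one graft per goat, randomized for material and side, with the other jugular preserved. Groups will be analyzed as independent, and small groups will support feasibility conclusions only.

Weekly imaging will cover the graft and both veins. Bilateral narrowing will be handled first as a danger to the brain, triggering prompt veterinary review and extra checks regardless of flow. Head swelling or neurological signs will be emergencies.

For each material, patency will be calculated as grafts confirmed open at the endpoint divided by all grafts implanted. Any survivor-only figure will be secondary, because excluding stenosis-related losses inflates patency. Failures will be classified after sectioning the venous anastomosis and outflow vein, and early deaths will require brain examination.

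Because findings are sparse and inconsistent across laboratories, the analyst should check the first animals' scans and necropsies for this hazard.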